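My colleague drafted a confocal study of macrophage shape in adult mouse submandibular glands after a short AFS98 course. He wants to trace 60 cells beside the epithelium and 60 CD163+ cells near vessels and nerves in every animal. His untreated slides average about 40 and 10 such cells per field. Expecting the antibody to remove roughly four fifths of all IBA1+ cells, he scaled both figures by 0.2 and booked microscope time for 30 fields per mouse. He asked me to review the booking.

The booking depends on both populations shrinking by the same proportion, which a total IBA1 count cannot establish. That total mostly reflects the abundant CD11c+CD206− cells beside the epithelium. Both subsets need CSF1R during development, but established cells may tolerate a few days of blockade differently.

AFS98 markedly depletes the epithelial subset. For the CD206+CD163+ subset, results are mixed between labs, with relative sparing at 0.75–1.4 mg total intravenously and marked loss at 3 mg intraperitoneally. Sex, timing and gating also differ, and no cause has been tested. He therefore cannot assume sparing either. I recommend these steps.

1. Keep separate baselines from age-matched sections. Flow yields are a poor substitute, because digestion may release CD206+ cells inefficiently.

2. Provisionally assume heavy loss of both subsets, with retentions between 0.05 and 0.2. At 0.1, he would find four epithelial macrophages and one CD163+ macrophage per field.

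3. Calculate fields as cells required × safety factor ÷ treated cells per field, round up, and take the larger result. A factor of 1.5 gives 23 and 90 fields, so he should reserve time for 90.

4. Run a few treated and isotype mice on his exact regimen. Stain for IBA1 with CD163, sample fields systematically, and count each subset per unit area, noting any change in gland size. Percentages would mislead, because a spared population gains share without gaining cells.

5. Recalculate from those counts. If CD163+ retention were 0.75, twelve fields would cover that subset, and the epithelial cells would become limiting at 23.

The pilot matters most, since it could change the imaging time about fourfold. He should complete it before fixing the booking or describing the depletion as selective.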